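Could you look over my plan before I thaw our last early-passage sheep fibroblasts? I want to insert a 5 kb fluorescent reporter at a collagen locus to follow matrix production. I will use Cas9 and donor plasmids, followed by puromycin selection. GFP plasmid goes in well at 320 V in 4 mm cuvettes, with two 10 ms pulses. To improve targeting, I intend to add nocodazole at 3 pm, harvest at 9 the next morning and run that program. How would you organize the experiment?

Change both the voltage and the timetable. Your GFP test describes untreated cells. After a night in nocodazole, a previously comfortable pulse can destroy most of a fibroblast culture, and your 18-hour exposure would make matters worse. Expand the cells, freeze a reserve and run this pilot.

1. Wash the plasmids with ethanol and dissolve them at about 2 µg/µl. Allow 20 µg DNA and two million cells per cuvette, in 250 µl of Opti-MEM mixture.
2. For the arrested group, add 0.7 µg/ml nocodazole at 6 pm, so that your harvest falls at 15 hours.
3. Try 240, 270 and 320 V, approximately 75%, 85% and 100% of your setting. Deliver two 10 ms square pulses separated by 10 seconds. For comparison, mouse fibroblasts normally given 300 V should start at 250 V.
4. Seed an equal number of arrested cells without pulsing. A day later, survival is the live count in each pulsed dish divided by the live count in this one. Include some GFP plasmid, and pick the setting with the most living green cells.
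5. In parallel, give unsynchronized cells your normal 320 V with 7 µl of 2.5 mg/ml nocodazole included in the 250 µl. The resulting 70 µg/ml is meant to be that high. Prepare a matching cuvette with DMSO alone, about 3%.
6. Plate those two samples in drug-free medium and refresh it 15–18 hours later.
7. Select, assess editing around day ten, and verify both junctions by PCR and sequencing. Resistant colonies can lack the targeted insert.

I have most hope for step 5. Pretreatment offers only a marginal gain, while dosing in the cuvette can increase apparent knock-in about fourfold. However, that is untested at endogenous loci or in sheep, and other groups' experience varies. Let your own drug and solvent samples decide before you spend the reserve.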